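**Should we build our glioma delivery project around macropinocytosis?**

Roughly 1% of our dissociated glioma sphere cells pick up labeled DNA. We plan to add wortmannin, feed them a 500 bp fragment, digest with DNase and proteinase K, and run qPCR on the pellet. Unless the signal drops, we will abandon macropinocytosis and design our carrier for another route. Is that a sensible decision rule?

**Best answer:** That 1% baseline matters, because a little entry into the other cells could hide complete inhibition. In some tumor cells, wortmannin raises the signal manyfold despite digestion, so check yours.

Add an impermeant dye with the labeled DNA and compare drug with vehicle by flow cytometry. If dye-positive cells hold much probe, first try lower doses, other drugs or sorting intact cells. If they hold little but labeling or qPCR rises, strip and image dye-negative cells to distinguish binding from entry. After an unexplained large rise, keep macropinocytosis as an untested candidate.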